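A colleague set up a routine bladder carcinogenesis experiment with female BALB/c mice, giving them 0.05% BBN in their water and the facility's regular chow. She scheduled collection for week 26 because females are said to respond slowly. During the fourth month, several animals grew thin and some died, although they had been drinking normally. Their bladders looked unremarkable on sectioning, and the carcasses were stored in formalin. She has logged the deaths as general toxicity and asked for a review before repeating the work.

The detail that matters is that these females are BALB/c. On this dose and chow, their likeliest cause of decline is invasive urothelial carcinoma of the renal pelvis or ureter. Expect it in nearly nine in ten evaluable animals by weeks 17–20, with bladder cancer in a fifth or fewer. Fourth-month deaths fit that pattern, and a clean bladder cannot establish toxicity.

She should retrieve both kidneys and both whole ureters from the stored carcasses. The pelves and ureters need sectioning however normal they look, since tumors often affect just one side. Invasion in the thin animals, together with their normal drinking, would support cancer as the cause. Without it, she should seek another explanation.

The repeat should end near week 17, with weight, posture, and hematuria checked from the first month. She should keep one recorded chow, because diet can shift the tumor site. These expectations rest on limited evidence from one institution, so a local pilot is sensible. If she needs bladder cancer, she should use C57BL/6 males.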